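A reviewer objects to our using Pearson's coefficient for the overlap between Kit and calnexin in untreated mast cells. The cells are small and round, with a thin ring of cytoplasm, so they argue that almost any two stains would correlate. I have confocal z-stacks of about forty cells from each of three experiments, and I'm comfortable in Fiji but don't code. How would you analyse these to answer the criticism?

The reviewer has a point, so I'd measure how much correlation cell shape alone produces and test whether Kit and calnexin exceed it. You can do this through Fiji's menus.

1. Choose an equatorial slice from each cell by a fixed rule, such as the widest nuclear section. Exclude saturated cells and subtract background consistently.
2. Outline the cell and nucleus, then combine them with XOR in the ROI Manager to select only cytoplasm. The empty nucleus and background inflate Pearson's because both channels are dark there.
3. Run Coloc 2 with that ROI and record the unthresholded Pearson's coefficient.
4. Make a matched control. Crop a square centred on the nucleus, rotate one channel by 90 degrees and measure again. This keeps the ring but breaks up real overlap. For this comparison, measure both versions only where the original and rotated masks overlap, using AND.
5. Subtract the rotated value from the real one for each cell. Plot all cells, coloured by experiment, and do the statistics on the three experiment means.

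If off-centre nuclei leave little shared area, trace the ring with a wide segmented line, use Straighten, and flip one channel horizontally instead. Coloc 2's Costes randomisation is a useful extra, but is too easily passed to settle this objection. Try ten cells first to fix your settings, and save every ROI.

Show a magnified example with both intensity profiles traced around the ring, since a line across it gives matching peaks for almost anything.

If you can stain again, the most persuasive addition is calnexin paired with another ER marker, such as PDI, and with a mitochondrial marker, such as TOM20. These give realistic high and low benchmarks in the same geometry. Should Kit barely beat its rotated control, soften the imaging claim and test Endo H sensitivity, which identifies Kit that hasn't been processed in the Golgi.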